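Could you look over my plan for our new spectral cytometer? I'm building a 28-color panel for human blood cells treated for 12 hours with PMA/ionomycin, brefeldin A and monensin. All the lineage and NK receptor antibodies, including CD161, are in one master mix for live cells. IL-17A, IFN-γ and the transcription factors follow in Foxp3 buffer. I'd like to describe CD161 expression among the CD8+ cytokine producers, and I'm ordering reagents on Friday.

Order clone DX12 and move it to your second mix. PMA/ionomycin causes a steep fall in surface CD161, most likely because the receptor is taken into the cell. Spectral unmixing cannot restore signal from protein the antibody never reached, so your current layout would call too many producers negative. DX12 can pick up at least some of that protein after permeabilization.

Run your viability stain and remaining surface mix, then fix, permeabilize and block Fc receptors. Give DX12 and the cytokine antibodies 30 minutes at 4°C in permeabilization buffer, and wash twice in the same buffer. Draw the gate from a permeabilized control lacking only CD161. Express CD161+ producers as a fraction of all CD8+ producers of each cytokine, noting that this includes intracellular CD161.

There isn't much evidence on how fully the signal returns. Try both placements on a few donors, with and without stimulation. The ratio of stimulated to unstimulated CD161+ frequency should be nearer one with the new placement, and resting cells should look similar either way.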